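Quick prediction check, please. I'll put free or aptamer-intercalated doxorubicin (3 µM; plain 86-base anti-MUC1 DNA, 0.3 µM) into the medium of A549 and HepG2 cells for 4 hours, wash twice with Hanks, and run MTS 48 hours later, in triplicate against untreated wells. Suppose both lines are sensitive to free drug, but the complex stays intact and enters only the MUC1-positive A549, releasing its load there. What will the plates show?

Free doxorubicin crosses membranes regardless of MUC1, and four hours allows enough to reach nuclear DNA that washing won't rescue either line. With ten drug molecules per aptamer, I'd normally wonder about leakage or serum nucleases freeing drug in the medium, but you've stipulated that the complex stays intact. HepG2 therefore takes up essentially none before the washes remove it, whereas A549 internalizes and unloads it, with 48 hours for the damage to show.

Free drug should lower the MTS signal in both lines. The complex should lower it in A549, by an amount that depends on uptake, while HepG2 stays close to its untreated wells.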